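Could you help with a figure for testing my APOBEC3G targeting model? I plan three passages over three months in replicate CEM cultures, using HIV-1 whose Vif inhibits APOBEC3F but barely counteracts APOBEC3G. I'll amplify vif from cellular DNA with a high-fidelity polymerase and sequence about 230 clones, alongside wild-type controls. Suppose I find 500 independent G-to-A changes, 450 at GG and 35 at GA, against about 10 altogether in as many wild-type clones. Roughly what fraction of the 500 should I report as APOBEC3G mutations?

Let's start with the cells, which can supply APOBEC3F as well as APOBEC3G. Could it be padding our count? APOBEC3F prefers GA, whereas APOBEC3G prefers GG, and we have 450 GG against 35 GA. Even if we gave APOBEC3F every GA change, that is 7%, plus a few at GG. To matter, it would need to make GG changes in bulk while sparing its preferred target. Our Vif also still inhibits it, and APOBEC3G makes some GA changes itself, so its real share is probably smaller.

Now we consider the handling. Heat during extraction and PCR deaminates cytosine, which can read as G-to-A, and reverse transcriptase and the polymerase add errors. But the wild-type clones go through the same medium, passages, tubes and cloning, and yield only about 10 changes. That is roughly 2% of our total, and none of those steps should produce such a GG preference.

The polymerase has another effect, since many proofreading enzymes stall at uracil, the very product of editing. Could we lose edited templates? We might lose some fresh minus strands, but the plus strand already carries the change as an ordinary A, as do repaired proviruses. That could trim our yield without changing which enzyme made the mutations we see.

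So we can report roughly 95%, or about 475 of the 500, as APOBEC3G mutations. Subtracting background alone gives 98%, and counting only GG changes gives a conservative 90%. The set is a sound benchmark for your model.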